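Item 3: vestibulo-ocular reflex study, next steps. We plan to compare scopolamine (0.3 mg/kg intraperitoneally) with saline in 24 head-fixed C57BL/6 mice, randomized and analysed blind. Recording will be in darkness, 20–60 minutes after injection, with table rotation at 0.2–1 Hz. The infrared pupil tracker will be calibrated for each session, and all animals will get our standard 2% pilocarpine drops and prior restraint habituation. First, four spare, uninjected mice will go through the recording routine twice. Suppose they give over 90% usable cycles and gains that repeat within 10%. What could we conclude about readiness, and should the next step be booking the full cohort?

A spare mouse gets its drops, is fixed on the table and sits in darkness. Its pupil would normally open very wide, but pilocarpine stimulates muscarinic receptors on the iris sphincter and keeps it small enough to track. Over 90% usable cycles and repeatable gains would show that the restraint, rotation, calibration and tracking work in that animal.

A study mouse gets the same drops plus scopolamine, which circulates to the iris and blocks those very receptors. At 0.3 mg/kg, dilation is a real possibility throughout your 20–60 minute window. Concentrated local pilocarpine might compete well enough to hold the pupil, but uninjected mice cannot tell you whether it does. If it loses, the pupil edge may disappear behind the lids, cycles will drop out, and the estimated centre may be biased in those that survive. Pupil size also affects the conversion from image displacement to eye angle, so a pupil that widens after calibration could produce an apparent change in gain.

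Randomization and blind analysis won't remove that error, because it arrives with the treatment, and conspicuously large pupils could even reveal the groups. Calibrating every session handles differences in camera and eye position, but cannot restore a hidden pupil edge. Restraint stress worries me less, since both groups are habituated, and any drug effect on alertness is part of the response you are measuring.

A successful pilot would thus establish readiness for the saline arm only. The same four mice can answer the remaining question if they receive scopolamine at the study dose before their second session, with the planned drops and timing. Follow pupil diameter, usable cycles and calibration stability through the full hour, leaving gain out of the pass criteria because the drug may truly change it.

Hold the booking until that session is done. If the pupils stay within the calibrated range and tracking remains above 90%, book all 24. If they don't, move both groups to a readout independent of pupil size, such as magnetic eye tracking, before starting.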